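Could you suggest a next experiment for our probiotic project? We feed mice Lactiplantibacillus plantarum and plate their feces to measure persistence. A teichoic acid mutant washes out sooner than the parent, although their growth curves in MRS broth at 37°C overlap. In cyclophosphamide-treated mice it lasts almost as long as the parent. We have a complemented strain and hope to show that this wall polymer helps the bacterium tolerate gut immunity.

Test growth across mouse body temperatures, and find out whether the drug cools your animals. Healthy mice approach 38°C nightly, where a mutant that thrives at 37°C may fail. Cyclophosphamide can cool them by about 1°C, so even selective rescue need not involve immunity.

Grow all three strains in broth and as agar dilution spots at 36, 37, 38 and 39°C, plus your routine temperature. Verify the medium to ±0.2°C. Across at least three independent runs, divide mutant growth rate by parent growth rate, looking for a decline that complementation corrects.

Record core temperatures in drug and vehicle groups, day and night, before and throughout treatment. If the ratio is worse at vehicle temperatures, warm treated mice to match controls. Rescue that vanishes supports cooling as the cause. Rescue that remains supports immunity or another drug effect, including changes to the mucosa or microbiota.

The cooling explanation rests on limited fungal lung evidence. If relative growth and viability stay constant over your measured range, it is unlikely here.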